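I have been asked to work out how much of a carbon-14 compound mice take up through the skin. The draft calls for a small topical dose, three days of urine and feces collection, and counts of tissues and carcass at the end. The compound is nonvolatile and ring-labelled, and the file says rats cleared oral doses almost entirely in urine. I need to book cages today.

I should book sealed flow-through chambers, because mice may exhale label that rats don't, even from a ring. Oral mouse data wouldn't cap that loss either. At a low skin dose, I could miss roughly a quarter of what was absorbed. That figure rests on thin evidence, so I'll measure my own. Outgoing air will pass through two isopropanol traps, then two 1 N sodium hydroxide traps, all iced, for all three days. Their counts get added to the absorbed total. Only a full-length, matching pilot showing negligible exhalation would justify removing them.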